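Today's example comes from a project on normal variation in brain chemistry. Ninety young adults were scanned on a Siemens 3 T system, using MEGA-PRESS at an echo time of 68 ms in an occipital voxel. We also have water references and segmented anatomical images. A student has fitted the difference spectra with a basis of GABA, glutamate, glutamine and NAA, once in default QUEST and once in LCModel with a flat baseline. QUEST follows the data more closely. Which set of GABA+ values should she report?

Notice that her basis contains no macromolecules, although they supply about half the 3.0 ppm peak. Nor does it describe the poorly understood feature at 3.2 ppm, which is prominent in Siemens data. QUEST can widen GABA over both, giving a tidy residual and a probably inflated estimate that follows individual differences less well. A constrained fit leaves visible peaks and may be the better measurement.

So plot the group-mean data, components, baseline and residual, and look at what GABA covers. Prefer the fit whose GABA stays off 3.2 ppm and whose baseline does not rise under 3.0 ppm. Better still, add a two-proton macromolecule Gaussian at 3.0 ppm, 14 Hz wide at half maximum, keep the baseline stiff, and report its sum with GABA. Inspect that component for broadening too.

Next, since grey matter is richer in GABA, rank-correlate its fraction with water-referenced estimates, omitting tissue correction and bivariate outliers. Bootstrap subjects to see whether either method is clearly weaker. This is only a proxy for accuracy, so let the plots settle a close contest.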